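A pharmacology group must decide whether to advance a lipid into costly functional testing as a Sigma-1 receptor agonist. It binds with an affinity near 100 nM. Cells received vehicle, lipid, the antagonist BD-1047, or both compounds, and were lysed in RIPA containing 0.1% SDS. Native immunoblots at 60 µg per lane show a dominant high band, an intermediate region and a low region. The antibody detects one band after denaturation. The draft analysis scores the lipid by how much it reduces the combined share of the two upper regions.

That score could lead the group to abandon an active compound, because the dominant high band is probably background that will not respond to an agonist.

**Question 1. How could this band change the decision?**

It adds the same amount to the numerator and denominator, compressing differences. As an arithmetic exercise, let oligomers fall from 60 to 20 out of 100 receptor units. Adding 100 background units turns this threefold drop into a modest slide from 80% to 60%. The single denatured band offers no protection, since native gels display different epitopes and complexes.

**Question 2. How should the group establish what to measure?**

Above all, it should blot knockout and wild-type lysates from the same native gel and reject any region present in both. It should also compare about 25 and 60 µg. Lighter loading reduces the high background without proving its identity, while heavier loading is useful for faint oligomers provided the regions do not merge. Three hours of 2 µM BD-1047 on intact cells should then transfer signal from the low region to the intermediate one.

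Agreement among these controls justifies the otherwise provisional labels of non-specific (high), oligomers (intermediate, O) and protomers (low, P, perhaps including dimers). The readouts are O/(O+P) and P/(O+P) within each lane, without normalisation to a separate denaturing blot. These assignments have been examined in only one system, so new conditions need a new knockout check.

**Question 3. What would justify advancing the lipid?**

Co-treatment should reproducibly lower O/(O+P) relative to antagonist alone. Lipid alone may show nothing, because receptor in this buffer is already largely protomeric. The group should choose a low antagonist dose that still stabilises oligomers, such as 0.05 µM, and titrate the lipid through a 100- to 1,000-fold excess, with PRE-084 as a positive control. Functional testing remains necessary because concentrated lipid could perturb membranes, and extracted fractions reveal neither stoichiometry nor the balance in living cells.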